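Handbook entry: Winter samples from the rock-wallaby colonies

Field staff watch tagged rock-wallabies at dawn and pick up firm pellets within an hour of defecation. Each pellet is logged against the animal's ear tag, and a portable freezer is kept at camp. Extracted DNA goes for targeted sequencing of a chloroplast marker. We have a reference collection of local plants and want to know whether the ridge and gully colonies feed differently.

Freeze these pellets whole and extract from homogenised material as usual. Freezing and later shaving causes trouble when the aim is to genotype the animal itself, because its cells lie in a thin surface coating. That work calls for shaking the fresh pellet in lysis buffer and freezing the wash. Our marker is in chloroplast DNA, which is spread through the pellet in plant fragments, so discarding the pellet would discard the material we need.

1. Pick up several pellets per animal with clean forceps and remove adhering leaves and soil. Plants from the ground could otherwise be counted as food.
2. Seal them in a tube labelled with the tag, colony and date, so that repeat samples are not mistaken for different animals.
3. Freeze promptly at −20°C and transport frozen to limit mould and DNA decay.
4. Homogenise each sample with clean equipment, because plant fragments are unevenly distributed.
5. Weigh out the amount specified by the faecal DNA kit and follow its bead-beating and inhibitor-removal steps. Plant cells need disruption, and their contents can inhibit PCR.
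6. Include an extraction blank in each batch to reveal stray plant DNA.
7. Amplify the marker in replicate, alongside a no-template control and a known plant mixture, then sequence. These checks expose contamination and uneven amplification.
8. Filter the reads and match them to the local references. Report a genus or family where the marker cannot separate species.
9. Compare how often each plant occurs in the two colonies, treating the animal as the sampling unit. Read proportions are only a rough guide to intake, because plants differ in digestibility and chloroplast content.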